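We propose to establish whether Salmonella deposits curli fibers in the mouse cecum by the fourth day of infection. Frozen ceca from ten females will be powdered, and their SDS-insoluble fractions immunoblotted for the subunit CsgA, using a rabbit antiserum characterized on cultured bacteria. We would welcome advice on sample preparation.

Your target is buried in tissue, yet detection depends on chemicals getting to it. Where access is poor, plentiful material looks scarce. In whole flatworms, deep cells stain weakly for RNA unless given a treatment such as clearing, which possibly works by loosening the tissue.

Here formic acid has to dismantle the fibers, and cecal debris may obstruct it. You could wrongly conclude that day four is too early for curli.

One acid treatment, though usually enough for cultures, can leave tissue curli stranded in the gel well. Please specify three rounds, each comprising 500 µL of fresh 90% formic acid per pellet from 50 mg of tissue, an hour at −80°C and 24 hours of lyophilization. This releases CsgA monomer and dimer. Blot the wells too, and treat samples further if the signal stays there.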